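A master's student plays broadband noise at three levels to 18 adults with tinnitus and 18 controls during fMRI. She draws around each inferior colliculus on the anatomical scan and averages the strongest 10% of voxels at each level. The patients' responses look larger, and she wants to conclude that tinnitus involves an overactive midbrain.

**1. Why is her conclusion premature?**
The increase could vanish with a template outline and fixed voxels. Limited evidence suggests that outlines matter most and can affect patients more, so bias need not cancel.

**2. What should she run?**
She should cross group-blind drawings and a template with two top-10% selections: per-level t-statistics and one omnibus F-test. Holding selection constant, she should compare drawn-minus-template amplitudes between groups.

**3. When can she claim an increase?**
She can when its direction and approximate size hold across outlines. Otherwise, she should report it as method-dependent.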